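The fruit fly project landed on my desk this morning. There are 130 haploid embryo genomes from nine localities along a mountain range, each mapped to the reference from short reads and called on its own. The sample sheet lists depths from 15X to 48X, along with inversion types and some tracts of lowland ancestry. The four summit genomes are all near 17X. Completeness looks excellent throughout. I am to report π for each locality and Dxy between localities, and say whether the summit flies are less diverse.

The summit could look less diverse from depth alone. Shallow genomes resemble the reference and each other too closely, even when nearly complete. Requiring calls in all 130 might flatten that trend, but variable sites fail most often, so I could lose most of the variation. I need to control depth through my choice of genomes.

First, I will mask each genome separately, excluding reads with mapping quality below 20, calls with consensus quality below 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.

Second, each pair's distance will be its differences divided by the sites called in both, including invariant sites.

Third, I will plot depth against distance to the reference and mean distance to a fixed panel. The panel must be about equally related to all nine localities, or ancestry could pass for depth.

Fourth comes the decision that matters most. I will set the minimum depth where my own curve flattens, since a borrowed cutoff may not transfer.

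Fifth, using genomes above it, I will average within localities for π and between them for Dxy, arm by arm.

Sixth, if the summit has fewer than two passing genomes, I will divide its π by that of genomes near 17X from one well-sampled locality, over the same regions. That ratio answers the summit question.

Seventh, I will replot. If the leftover slope rivals the differences between localities, I can multiply distances by f(standard depth)/f(observed depth), with f the fitted curve.

Should anyone want a completeness filter, I will tighten it gradually while tracking polymorphic sites, π and distance to the reference. Falling per-site values would mean that it is stripping out variation.

Finally, I will rerun without admixed tracts and inverted chromosomes, since both can raise diversity. Even deep genomes may understate absolute π, so my report will lean on relative comparisons.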